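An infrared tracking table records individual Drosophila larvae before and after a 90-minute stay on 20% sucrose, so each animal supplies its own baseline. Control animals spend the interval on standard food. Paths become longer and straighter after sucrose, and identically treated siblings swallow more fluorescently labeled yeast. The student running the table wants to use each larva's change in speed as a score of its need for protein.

**1. Does the extra yeast eating validate the speed score?**

It does not. Sugar this concentrated withdraws water while the animal goes without protein, and drinking roughly doubles. Both needs develop between the two recordings, so using each larva as its own baseline cannot separate them. Feeding could follow one need while speed follows the other.

**2. Which additional recording would be most informative?**

Track the animals a third time, after giving half of the sucrose group 15 minutes on plain water and returning the other half to sucrose. Track the fed controls again too, and keep all rinses short and equal. If only the watered half slows to control speed, the score reflects water balance, because those larvae have still eaten no protein. This is the expected outcome, although a remaining gap could be nutritional.

**3. Would that recovery show that thirst also causes the yeast eating?**

No, because a rescue explains only the behavior that was remeasured. Repeat the fluorescence assay after water, and test siblings kept on complete food containing 20% sucrose. An appetite that survives water but never develops on the complete diet points to missing protein.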